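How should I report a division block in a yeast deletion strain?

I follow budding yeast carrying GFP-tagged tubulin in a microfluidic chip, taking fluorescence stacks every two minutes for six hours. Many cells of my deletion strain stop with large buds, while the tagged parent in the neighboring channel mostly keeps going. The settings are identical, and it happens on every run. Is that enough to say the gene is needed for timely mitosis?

Measure both strains without filming before you say that. A deletion can leave yeast less able to cope with excitation light, so the same exposure may stall the mutant and spare the parent. That would happen on every run, however many you did.

Split each tagged culture between a filmed chip and an unfilmed one, matching medium, flow and temperature. After six hours, take a single picture of all four groups and score the fraction p of cells with a large bud and a short spindle.

Work out mutant minus parent under each condition. The filmed difference minus the unfilmed difference estimates the part that depends on imaging. Its standard error is roughly √[Σ p(1−p)/n] over the four groups, with n cells in each. Check for agreement across independent cultures.

Any excess that survives without filming can be credited to the deletion. If it vanishes, with a tight confidence interval, report an imaging-dependent arrest. An unlit chip on the stage will then tell you whether to reduce the light or fix the stage conditions.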